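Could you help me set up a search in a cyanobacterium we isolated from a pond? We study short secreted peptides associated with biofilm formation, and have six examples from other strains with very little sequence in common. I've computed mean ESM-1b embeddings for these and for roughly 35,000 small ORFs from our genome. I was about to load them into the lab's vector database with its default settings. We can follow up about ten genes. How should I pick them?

Look at those defaults before loading anything, because many databases use cosine similarity or normalize their input. With this many ORFs, cosine can push a real but distant relative out of all six shortlists.

1. Store the embeddings exactly as they came from averaging. Euclidean search on unit-normalized vectors is just cosine ranking again.
2. Select Manhattan distance, Σ|qᵢ − xᵢ|, or Euclidean distance, √Σ(qᵢ − xᵢ)², where q is a known peptide and x is an ORF. Smaller is better.
3. Add your six examples to all 35,000 ORFs and query with each, disregarding its match to itself. The family members should find one another within five places. Don't shrink the background, since a small one can conceal the problem. Support for these metrics comes from limited work on microcins and isn't consistent across labs, so let this test make the final choice.
4. Plot each query's 50 closest distances. Spend your follow-ups on ORFs that repeatedly place in the top two, with a gap behind them, and expect some false leads.

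If you ever get an empty cosine shortlist, rerun it this way before concluding anything.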